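HFLD adds London dispersion from local coupled-cluster theory to a Hartree–Fock interaction energy. For open-shell molecules, the dispersion step needs a restricted determinant, from restricted open-shell Hartree–Fock (ROHF) or quasi-restricted orbitals (QROs). It is tempting to take the reference energy from that same determinant, but this is a separate choice.

For halobenzene radical cation–water complexes at tight settings, an unrestricted (UHF) reference energy is more accurate on average, by about 0.3 kcal/mol over ROHF and 0.7 over QRO. MP2 favors ROHF over UHF for these same complexes, so don't let it choose your reference. For small radicals and carbenes, the three references are about equally accurate on average in HFLD. Whether UHF's advantage extends to neutral aromatic radicals, radical anions or transition-metal complexes isn't established.

The differences lie mainly in the Hartree–Fock term, since dispersion barely depends on the reference. Why UHF does better is unknown.

For any open-shell system:

1. Compute the counterpoise-corrected interaction energy from the UHF energies, and add the dispersion obtained with QROs.
2. Inspect ⟨S²⟩ for the complex and its open-shell fragments. With strong spin contamination, UHF can be the worst choice, though this rests on very little, so also compute the ROHF and QRO totals. A deviation above 0.2 is a warning, not a calibrated cutoff. A clean value doesn't guarantee that UHF is best.
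3. Check a representative complex against converged canonical or DLPNO-CCSD(T), comparing all three references.

For high-accuracy HFLD, use TightPNO with TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) is cheaper, but expect up to about 0.3 kcal/mol more average error, and roughly triple the error when comparing hydrogen- and halogen-bonded halobenzene complexes. As precautions in HFLD, skip pair natural orbital (PNO) extrapolation, and go no larger than aug-cc-pVQZ for delocalized systems.

Changing the reference won't rescue every system. HFLD omits nondispersive correlation and triple excitations, and relies on their cancelling. With any reference, expect errors near 2 kcal/mol for small radical–solvent complexes, and underbinding by several kcal/mol for some hemibonded ones. Full DLPNO-CCSD(T), with basis and PNO extrapolation, costs more but is typically good to about 0.1 kcal/mol for such complexes. In its local energy decomposition, look for a large nondispersive term that the triples don't offset.

Keep UHF if the check shows it is accurate enough. Switch to a restricted reference if that is clearly closer. If all three miss, or a large nondispersive term goes uncancelled, use full DLPNO-CCSD(T).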